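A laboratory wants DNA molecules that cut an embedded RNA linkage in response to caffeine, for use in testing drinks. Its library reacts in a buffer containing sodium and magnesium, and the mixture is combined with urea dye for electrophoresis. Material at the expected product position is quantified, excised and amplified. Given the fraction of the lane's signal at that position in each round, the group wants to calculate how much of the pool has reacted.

The usual calculation equates the fast fraction with the cleaved fraction, which wrongly assumes that urea unfolds every strand. Carried-over cations can keep intact guanine-rich DNA compact enough to migrate as product.

Let c be the fraction cleaved, and f the fraction of intact strands that fold and comigrate. With the label on the long fragment, the observed fraction is

B = c + (1 − c)f.

Even when c is zero, B equals f. Excision recovers each sequence in proportion to its own B, so an efficient folder can outcompete a modest catalyst. Growth in B therefore cannot identify which term is rising.

To make B approximate c, drive f toward zero. Folding needs cations, so add twofold excess EDTA over magnesium, ethanol-precipitate, wash with 70% ethanol, and dissolve in 7 M urea plus EDTA without added salt. Folds can return within minutes of cooling, so load immediately after five minutes at 90 °C.

Typical values of f are not established. Check yours by eluting the band, reheating it without salt, and rerunning it directly: the folded share returns to full length.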